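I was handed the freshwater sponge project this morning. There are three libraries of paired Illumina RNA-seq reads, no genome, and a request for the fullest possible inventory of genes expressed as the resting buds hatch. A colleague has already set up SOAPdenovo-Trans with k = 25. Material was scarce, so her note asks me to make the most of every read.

My instinct is to trim lightly, which would gain a few genes in Trinity or Trans-ABySS. With her configuration, though, it could halve BUSCO recovery. I'll run Rcorrector, then Trimmomatic with adapter clipping and SLIDINGWINDOW:4:15 MINLEN:30, and I won't back off if almost a quarter of the reads vanish. The evidence comes from plants, so I'll check against a lightly trimmed assembly. I'll also compare k = 21 and multiple k-mers with Trinity, because on strictly filtered reads SOAPdenovo-Trans might then recover as many genes or more.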